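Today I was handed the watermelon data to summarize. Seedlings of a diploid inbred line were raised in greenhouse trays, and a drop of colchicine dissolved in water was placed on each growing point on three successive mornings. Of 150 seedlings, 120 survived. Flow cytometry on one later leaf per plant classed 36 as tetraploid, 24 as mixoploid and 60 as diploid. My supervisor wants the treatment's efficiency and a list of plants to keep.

Before I credit the colchicine, could anything else in the procedure have doubled these plants? That is a real concern when cultured explants are shaken for days in liquid with solvent. Such handling can give a few polyploids on its own, and a small yield then can't be interpreted without ploidy data from a matched drug-free group.

These were intact seedlings sitting in trays, and the drug went on in water. There was no solvent or shaken culture, so that concern doesn't apply, and I'll do the ordinary calculation.

Tetraploid yield is 36/150, or 24% of seedlings treated, and 36/120, or 30% of survivors. Mortality is 30/150, or 20%. Mixoploids get their own line at 24/150, or 16%, since pooling them with tetraploids would overstate the useful yield.

I'll report that colchicine induced tetraploids with 24% efficiency. The 36 tetraploids go on the keep list for selfing. One leaf can miss a diploid sector, so I'll confirm ploidy in their offspring before we use them as parents.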